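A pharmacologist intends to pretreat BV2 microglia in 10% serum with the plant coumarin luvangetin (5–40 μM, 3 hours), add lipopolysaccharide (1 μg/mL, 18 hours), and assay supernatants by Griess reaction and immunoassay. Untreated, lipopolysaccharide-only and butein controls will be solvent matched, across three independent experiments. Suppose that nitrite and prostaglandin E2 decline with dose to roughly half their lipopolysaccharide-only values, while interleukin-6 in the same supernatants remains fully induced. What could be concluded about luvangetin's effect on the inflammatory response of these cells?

Let's follow one cell. For three hours we sit in serum while luvangetin diffuses in, with some held outside by albumin. Then lipopolysaccharide arrives. Within minutes our TLR4 signalling starts, and over the next few hours we begin secreting interleukin-6 and making iNOS and COX-2. Nitrite, prostaglandin E2 and interleukin-6 then accumulate around us until collection, 21 hours after dosing.

Could we simply be dying? To halve two products that way, we would need to lose roughly half our working population or synthetic capacity. But interleukin-6 also needs transcription, translation and secretion over many hours, and it is undiminished in the very same liquid. We could imagine late injury after some interleukin-6 has been released, but the production periods overlap substantially, so damage that large should leave a dose-related dent. General toxicity is therefore unlikely, provided interleukin-6 is read within its standard curve. A viability measurement at harvest would be supporting evidence.

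So we are most likely still alive, sensing lipopolysaccharide and secreting protein when sampled. We can conclude that luvangetin selectively dampens part of the inflammatory response, lowering nitric oxide and prostaglandin E2 output with dose to about half while sparing interleukin-6. That argues against a general shutdown of lipopolysaccharide signalling. Whether we make less iNOS and COX-2, or those pathways simply work less well, remains open, and measuring the two proteins is the natural next step.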